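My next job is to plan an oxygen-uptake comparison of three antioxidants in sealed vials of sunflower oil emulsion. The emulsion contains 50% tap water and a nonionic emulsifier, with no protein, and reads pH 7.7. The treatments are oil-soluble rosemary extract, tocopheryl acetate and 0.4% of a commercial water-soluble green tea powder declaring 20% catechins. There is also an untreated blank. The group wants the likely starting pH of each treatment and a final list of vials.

Plan for the green tea vials to start near pH 4.3, and add an extract-free control acidified to match them. The two oil-soluble treatments should stay close to the blank.

My reason is that 80% of the tea powder is something other than catechins. Their pKa values near 8 would suggest pH 6 to 7, but a manufacturer who wants them to keep has reason to blend in acid. A few percent could use up the bicarbonate that provides nearly all our buffering. Since acidity changes metal solubility and catechin stability, I could end up mistaking a pH effect for an antioxidant effect.

I will start by reading the supplier's specification for carriers, acidulants and solution pH. Next comes the aqueous dose, which is 4 g/kg divided by 0.50, or about 8 g/L. I will dissolve our own lot at that concentration in our tap water and take a reading. This matters because my forecast leans on just one commercial product, and the added acid is a plausible explanation that has not been verified. Our powder could be much milder.

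Tap water may change between runs, so I will also make an 8 g/L solution in distilled water. If it is below pH 4.5, I will titrate it to that point and express the base used in meq/L. Whenever this exceeds the tap water's alkalinity in the same units, the vials should fall below 4.5. In any other case they should be higher.

Then I will warm spare tea and blank emulsions to 80 °C, centrifuge them if they resist separating, and read the water at room temperature. That sets the target for the acidified control.

My list therefore has five treatments: the blank, rosemary, tocopheryl acetate, green tea and the pH-matched blank.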